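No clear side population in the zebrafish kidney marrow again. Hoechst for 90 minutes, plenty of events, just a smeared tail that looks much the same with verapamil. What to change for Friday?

I'd titrate the Hoechst and change the inhibitor on Friday. A smear often reflects the wrong ratio of dye to cells, and verapamil blocks ABCG2-type pumps poorly, so it may miss real efflux.

1. Stain pooled marrow at a counted million cells per mL with 3, 5, 7.5 and 10 µg/mL Hoechst 33342. Too little leaves a false tail of understained cells, while too much is toxic and obscures the side population.

2. Pair each concentration with an inhibitor tube, added 15 minutes before the dye and kept in throughout. Try 1 µM Ko143 or 10 µM fumitremorgin C. Their potency may differ in fish, so 50 µM reserpine is a useful alternative.

3. Keep the 90 minutes, but use a water bath at 25 to 28°C, in the dark, with occasional mixing. The mammalian 37°C stresses these cells. Afterwards, wash cold, keep on ice and run promptly to prevent further efflux.

4. Filter, add propidium iodide and gate live singlets in the lymphoid scatter region. Nucleated red cells and dying cells can bury a population this rare, so aim for 100,000 events within that gate.

5. Use UV excitation if available, collecting blue near 450 nm and red near 675 nm on linear axes at a low flow rate. Violet excitation resolves Hoechst less well, so with only a 405 nm laser I'd try DyeCycle Violet.

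Before Friday, regate your existing files on lymphoid cells, which may reveal a tail you already have. A broad main G1 cluster points to staining or instrument trouble, whereas a tight cluster with a distinct tail makes the inhibitor the better suspect.

If nothing resolves, run mouse marrow stained at 37°C to check the cytometer. If you mainly need stem cell enrichment, sorting GFP-low cells from cd41:GFP fish is a good fallback.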